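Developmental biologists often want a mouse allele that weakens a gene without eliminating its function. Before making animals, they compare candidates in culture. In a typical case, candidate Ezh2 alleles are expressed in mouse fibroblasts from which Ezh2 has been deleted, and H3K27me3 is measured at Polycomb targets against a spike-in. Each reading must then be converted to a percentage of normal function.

Define zero with cells expressing catalytically dead EZH2, and calculate 100 × (candidate − dead)/(wild type − dead) within each replicate. Deletion can elevate the paralog EZH1, whereas re-expressing EZH2, functional or otherwise, reverses the rise. Empty-vector cells thus appear to carry extra methylation, and subtracting their signal undervalues weak alleles. The calculation requires matched expression and normal PRC2 assembly. Because the evidence is correlative and may not extend to mouse cells, blot EZH1 and measure both baselines. Where they agree, either is acceptable.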